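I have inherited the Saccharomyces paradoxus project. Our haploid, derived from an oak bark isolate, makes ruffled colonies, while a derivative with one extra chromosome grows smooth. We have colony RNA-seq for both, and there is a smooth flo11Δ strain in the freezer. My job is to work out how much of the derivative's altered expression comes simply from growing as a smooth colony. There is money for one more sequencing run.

Most people would sequence flo11Δ and credit the overlap to smoothness. But in S. cerevisiae, losing structure can change very little, whereas deleting FLO11 shifts many genes, including its own regulators TEC1 and MGA1. If our derivative represses FLO11, the two could match for that reason alone.

I need a smooth strain that still expresses FLO11. I'll build cis3Δ in the parent, moving to other structural genes if it stays ruffled. The evidence comes from one S. cerevisiae background, so I must confirm that most FLO11 transcript remains here.

I'll sequence two independent isolates of each deletion beside the parent and derivative, and take log2 ratios to the parent. The extra chromosome stays out of normalization, and I'll subtract one from its log2 ratios.

The quietest equally smooth mutant gives my morphology estimate. I'll compare magnitudes among the derivative's strongest responders, since overall correlations can conceal the difference. Similar shifts in every smooth strain are candidate shape effects. Shifts shared only with flo11Δ fit a response to reduced Flo11, provided the derivative represses it.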